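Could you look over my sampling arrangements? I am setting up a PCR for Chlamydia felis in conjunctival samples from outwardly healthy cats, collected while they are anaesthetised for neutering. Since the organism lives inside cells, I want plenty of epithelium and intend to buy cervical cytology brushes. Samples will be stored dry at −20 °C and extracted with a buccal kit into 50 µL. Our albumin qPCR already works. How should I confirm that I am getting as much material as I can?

Try small flocked swabs before buying those brushes. Although softer, they can recover around five times more host DNA from healthy cats' eyes, even when the animal is motionless. Scraping is only part of recovery, and the swab probably fits the sac and holds and releases cells better. Support for this is limited to few products, so test yours.

Give each cat a swab in one randomly chosen eye and a brush in the other. For 80% power you need about 8 × (SD/difference)² + 2 cats, or 28 to detect one cycle if you assume that paired differences have an SD of 1.8. Recruit spares, because you must exclude infected cats and those with inflammation, which adds host DNA.

Extract everything as you described and run albumin in duplicate with a standard curve. Subtract mean swab Ct from mean brush Ct within each cat, check normality and apply a paired t-test. The swab's fold advantage is (1 + E)^(mean difference), where efficiency E is 1 for perfect doubling. To check for inhibition, confirm that tenfold dilution adds about 3.3 cycles for both devices. Demonstrating better Chlamydia detection would take infected cats.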